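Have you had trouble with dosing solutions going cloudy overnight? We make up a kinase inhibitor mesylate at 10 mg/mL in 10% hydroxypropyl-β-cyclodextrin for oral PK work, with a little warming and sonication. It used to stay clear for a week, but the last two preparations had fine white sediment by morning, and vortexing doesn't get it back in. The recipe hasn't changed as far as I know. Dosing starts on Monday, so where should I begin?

Start with the pH, as the likeliest cause is free base precipitating from the mesylate.

1. Compare pH with a good preparation, and acidify a cloudy aliquot. If it clears, remake at that pH using dilute methanesulfonic acid, ideally staying at 3 or above. Check nobody substituted saline or PBS, which can precipitate less soluble salts.
2. Check whether either lot changed, including cyclodextrin substitution, water content and the salt correction. Make small overnight preparations crossing old and new lots.
3. If those match, suspect a less soluble hydrate or polymorph. Run PXRD on the sediment, and try clean glassware, minimal warming and filtration to remove seeds.

For Monday, prepare fresh, having confirmed by HPLC that it holds through the dosing window. Otherwise, try 20% cyclodextrin, keeping the vehicle consistent across groups.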